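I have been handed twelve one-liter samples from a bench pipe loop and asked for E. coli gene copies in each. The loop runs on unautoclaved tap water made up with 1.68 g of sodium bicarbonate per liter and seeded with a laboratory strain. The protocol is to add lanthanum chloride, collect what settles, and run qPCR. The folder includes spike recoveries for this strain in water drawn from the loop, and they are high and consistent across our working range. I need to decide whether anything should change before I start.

My one concern with lanthanum flocculation would be fresh tap water with nothing added. There it can leave the bacteria unconcentrated even though it performs well after autoclaving, probably because alkalinity is too low. The remedy is to supply 20 mM bicarbonate ahead of the lanthanum.

The loop recipe already does that, since 1.68 g per liter divided by 84 g per mole is 20 mM. The recoveries also come from the actual water and the actual strain, so I am not borrowing a figure from different conditions or another species. I have no reason to add more bicarbonate or adjust the pH, and I will follow the protocol as written.

Each liter gets 2 mL of 100 mM lanthanum chloride, giving 0.2 mM. I will mix for 20 minutes, leave it for 60, and draw off the top 900 mL. Then I will homogenize the rest, extract an aliquot, and scale its copies to the whole retained volume. Dividing by the recovery on file gives me copies per original liter.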